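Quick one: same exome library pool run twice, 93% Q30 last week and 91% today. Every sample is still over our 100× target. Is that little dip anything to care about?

No, a drop from 93% to 91% Q30 is ordinary run-to-run variation, and both are good exome runs. Small differences in loading, flow cells and reagent lots easily account for it. With every sample above 100×, go ahead with the analysis.

You can also merge the runs for extra depth. Give them separate read groups with the same library ID for each sample, and mark duplicates after merging.

I would only investigate if Q30 keeps sliding over several runs or falls below your kit's specification, starting with loading concentration and the per-cycle quality plots.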